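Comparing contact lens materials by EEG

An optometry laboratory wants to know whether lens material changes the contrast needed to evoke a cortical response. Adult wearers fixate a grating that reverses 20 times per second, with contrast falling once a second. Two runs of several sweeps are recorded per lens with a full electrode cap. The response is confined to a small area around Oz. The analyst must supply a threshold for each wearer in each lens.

Such data arise because each reversal drives the visual cortex, producing a 20 Hz voltage that sinks into the background EEG as contrast falls. The step at which it disappears therefore depends on noise as well as on the lens.

Much of that noise is shared by neighboring posterior electrodes. A whole-head average reference preserves amplitude, but retains this background and can add jaw and movement artifacts. A local reference sacrifices some of a compact response and can remove a larger share of the noise, which makes the second step below the central one.

1. Repair bad channels, since each matters greatly in a small reference. Verify the compact Oz peak on an average-referenced map.

2. Subtract the mean of Oz, O1, O2, POz and Iz from all channels. Oz becomes 0.8 times its difference from the mean of its neighbors, an approximate Laplacian. The factor has no effect on z.

3. Average the sweeps in the time domain and obtain each step's amplitude spectrum.

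4. Calculate z = (A − M) / S, where A is the 20 Hz amplitude, and M and S are the mean and standard deviation of the bins at 13–18 and 22–27 Hz.

5. For each wearer and lens, keep the one electrode with the greatest mean z across the more visible half of the sweep. Never average the five reference waveforms, which cancel exactly.

6. Working toward lower contrast, take the last nonsignificant step that has z above 2.33 in at least three of its four predecessors.

Evidence for better reliability is limited to repeats within a session. Rerun the analysis with the whole-head average, and bootstrap wearers for intervals on the differences in z, failed estimates and ICC(3,1). EEG thresholds may track perception poorly, so claims about clearer sight require behavioral testing.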